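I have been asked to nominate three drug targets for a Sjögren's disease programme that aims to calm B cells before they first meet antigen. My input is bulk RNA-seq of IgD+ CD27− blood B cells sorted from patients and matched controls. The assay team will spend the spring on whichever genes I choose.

My instinct is to trust the sorter's purity rerun and rank by fold change, but reusing markers cannot confirm identity, and I might nominate memory genes. Computational CITE-seq gates can admit almost one-third memory cells, depending on disease. Physical sorts look much purer, inexplicably, and findings vary between labs.

So I'll first reconstruct our receptors, count mutations in each, and favour targets that survive adjustment for each donor's heavily mutated fraction. I'll request CD20/CD21/CD24 refinement only if contamination shows up, since it wastes cells, lacks bench validation and leaves disease confounding behind.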